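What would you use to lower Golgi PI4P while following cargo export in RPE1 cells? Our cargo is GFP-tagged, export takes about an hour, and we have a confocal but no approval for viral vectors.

I'd use rapamycin-induced recruitment of Sac1 to the Golgi. Electroporate mCherry-FKBP-Sac1 (lacking its ER anchor) with TGN38-FRB, and image low expressers the next day. Adding 100 nM rapamycin should lower PI4P within minutes, and recruitment lasts the hour.

Add it about ten minutes before releasing cargo, using RUSH or a two-hour 20°C block to synchronise export. Compare against catalytically dead Sac1 plus rapamycin, which also covers mTOR effects. Confirm depletion at your working temperature with a far-red P4M probe, kept dim because it can sequester PI4P.

If co-transfection is limiting, try the PI4KIIIβ inhibitor PIK93 at 250 nM to 1 µM for 15 to 30 minutes before release, and keep it present. It reaches every cell, but spares the PI4KIIα pool and also inhibits PI3Ks.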